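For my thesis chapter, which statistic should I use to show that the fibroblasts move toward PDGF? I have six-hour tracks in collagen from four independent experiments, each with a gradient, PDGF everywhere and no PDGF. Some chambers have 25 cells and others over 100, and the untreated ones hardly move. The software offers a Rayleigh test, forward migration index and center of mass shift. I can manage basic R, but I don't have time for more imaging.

Use the forward migration index along the gradient, and compare the gradient with PDGF everywhere. The index is each cell's displacement toward the source divided by its path length, so it measures steering with much less influence from speed. Uniform PDGF is the key control because those cells are stimulated but have no imposed gradient to follow. The untreated cells mainly show that PDGF increases movement, and their directions will be largely tracking noise.

Average the cells in each chamber, then average any replicate chambers, giving one value per condition per experiment. Your n is four, and each experiment counts equally whether it had 25 cells or 100. With the values in matching experiment order, run t.test(gradient, uniform, paired = TRUE) in R and report the mean difference, 95% confidence interval and p-value. Check also that the gradient values are themselves positive. Avoid the paired Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs.

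Before calculating, orient every chamber so that positive means toward the source, using the same physical axis for controls. Apply one frame interval and one minimum track duration throughout, such as three hours, and don't filter on distance moved. The perpendicular index should be near zero, and a consistent shift there or in the controls should prompt a check for gel drift. If the gel is still and the uniform cells lean toward the source side, binding or uptake of PDGF may have left a weak gradient. In that case, report each condition's own index and call the difference conservative, since it may subtract some real chemotaxis.

Center of mass shift is a useful supporting number in micrometers, but it mixes speed with direction. I'd leave out the Rayleigh test, since it detects any preferred direction, treats cells as independent, and gives smaller p-values in your fuller chambers for the same bias.

For the figure, show individual cells faintly with the four experiment means on top, joined across conditions, and add panels for speed and for tracks plotted from a common origin. If the interval crosses zero, report the estimate and how many experiments agreed, and describe the evidence as inconclusive. Pooling the cells would only overstate your certainty.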